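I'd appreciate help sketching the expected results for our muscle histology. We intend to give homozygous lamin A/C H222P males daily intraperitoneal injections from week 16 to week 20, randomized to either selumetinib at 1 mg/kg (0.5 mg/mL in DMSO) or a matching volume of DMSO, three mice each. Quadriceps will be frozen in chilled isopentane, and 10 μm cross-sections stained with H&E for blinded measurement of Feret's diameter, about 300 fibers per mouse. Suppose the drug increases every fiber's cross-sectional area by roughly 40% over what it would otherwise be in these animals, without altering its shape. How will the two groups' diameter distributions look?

At constant shape, diameter scales with the square root of area, so a 40% gain in area multiplies each Feret's diameter by about 1.18.

Might the DMSO itself move the baseline? The dose is 2 mL/kg, or roughly 50 μL per mouse daily, which can irritate the peritoneum. However, both groups receive the same volume on the same schedule, so any effect on fiber size is shared, and the drug's increase comes on top of it. The comparison holds.

For your sketch, a 30 μm fiber becomes about 35 μm, a 40 μm fiber 47 μm, and a 60 μm fiber 71 μm. Draw a curve for each mouse and compare animal means, since your sample size is three per group and variation between mice will blur the exact ratio.

Expect two overlapping distributions of similar shape, with the selumetinib curve shifted to the right, slightly broader and lower at its peak, and its mean, median and standard deviation all roughly 18% greater.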